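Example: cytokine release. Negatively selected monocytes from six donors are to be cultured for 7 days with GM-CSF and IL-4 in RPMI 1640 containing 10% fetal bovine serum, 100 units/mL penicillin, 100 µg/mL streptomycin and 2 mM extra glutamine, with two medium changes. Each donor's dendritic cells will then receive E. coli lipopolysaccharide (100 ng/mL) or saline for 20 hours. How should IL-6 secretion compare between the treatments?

I start with what these cells will be on day 7. Monocytes given GM-CSF and IL-4, replenished at the medium changes, become immature dendritic cells, and negative selection leaves them largely untouched by antibody beforehand. Lipopolysaccharide should signal through TLR4 and MD-2, activate NF-κB and induce IL-6, which accumulates in the medium well within 20 hours.

One thing gives me pause: these cells lose most of their surface CD14 as they differentiate, and CD14 helps deliver lipopolysaccharide to TLR4. That could matter at a very low dose or without serum. Here, 10% serum supplies soluble CD14 and lipopolysaccharide-binding protein, and 100 ng/mL is a strong stimulus, so I do not expect the loss to prevent a response.

I also wonder whether stray endotoxin in the serum or cytokines could activate the cells during the week, raising the baseline or making them tolerant. It would take substantial contamination to remove a response this large, and nothing suggests that with ordinary culture-grade reagents. Penicillin, streptomycin and glutamine at these concentrations are routine and do not neutralize lipopolysaccharide as polymyxin B would.

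I therefore expect much more IL-6 from the lipopolysaccharide-treated cells than from their saline controls, most likely in all six donors. As a rough estimate, saline wells should range from undetectable to a few hundred pg/mL, while stimulated wells should reach several to tens of ng/mL, depending on cell density, an increase of tenfold to well over a hundredfold. Absolute amounts will vary between donors, and the stimulated supernatants will probably need diluting to fall within the assay's range.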